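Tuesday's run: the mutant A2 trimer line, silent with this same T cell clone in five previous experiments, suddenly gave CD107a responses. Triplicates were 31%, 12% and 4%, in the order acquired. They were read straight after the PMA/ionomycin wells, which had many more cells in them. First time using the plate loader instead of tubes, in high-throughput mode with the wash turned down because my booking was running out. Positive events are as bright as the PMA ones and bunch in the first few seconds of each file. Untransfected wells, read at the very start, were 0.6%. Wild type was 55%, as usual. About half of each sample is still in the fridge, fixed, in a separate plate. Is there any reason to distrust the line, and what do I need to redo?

There's no good reason to distrust the line. Falling percentages and PMA-bright events at the start of each file are classic carryover from the reduced wash. You shouldn't need to repeat the coculture.

1. Clean the fluidics and check that a buffer blank is clear.
2. Reread the fixed samples today, before the dyes deteriorate, using tubes or full washes. Run untransfected, mutant, wild type and finally PMA/ionomycin, with blanks between groups.
3. Report that complete rerun and record why. Gating out the first seconds of Tuesday's files is useful only as a cross-check.

Expect the mutant to fall to around 0.6%. Only if it stays positive would I repeat the coculture, alongside an early vial of the line.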